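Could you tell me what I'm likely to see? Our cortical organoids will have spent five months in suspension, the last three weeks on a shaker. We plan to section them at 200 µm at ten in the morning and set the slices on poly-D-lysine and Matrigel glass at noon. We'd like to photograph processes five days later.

You should see attached, sprouting slices. A long spell of holding always makes me pause, because tissue can stay altered after it moves to new surroundings. With organoids, slices left floating for days can fail to grip glass, perhaps because the wound heals over.

That trouble requires time between cutting and plating. Your organoids spend their months afloat whole, and the slices wait just two hours.

Cutting on the day, with 1–3 hours of recovery, is the right schedule, so go ahead unchanged. Any dead centre will tend to drop out and leave a living ring. Refresh the medium after two days, and look for processes by about the fourth.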